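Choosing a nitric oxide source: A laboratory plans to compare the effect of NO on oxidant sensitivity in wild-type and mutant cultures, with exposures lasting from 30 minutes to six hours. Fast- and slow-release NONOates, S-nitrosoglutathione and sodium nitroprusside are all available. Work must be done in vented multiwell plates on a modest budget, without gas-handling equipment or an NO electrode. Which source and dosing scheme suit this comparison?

DETA NONOate, given as a single addition, is the best fit. Its half-life of roughly 20 hours at 37 °C and pH 7.4 provides fairly steady release over six hours, so one donor covers every exposure. Pilot 0.1, 0.25, 0.5 and 1 mM in each strain, with and without oxidant, and keep a low and a high dose that barely affect either strain's viability alone. NO can protect as well as sensitize, so the best wild-type dose may show no effect in a mutant lacking a major NO target, such as catalase-deficient E. coli. If that happens, go lower before ruling out sensitization. Add the donor 30 to 60 minutes before the oxidant to let NO build up.

Prepare fresh stock in cold 10 mM NaOH and use well-buffered medium. Include vehicle, donor alone, oxidant alone and the combination for each strain, plus fully decomposed donor with and without oxidant. Match volumes, cell densities and shaking, and put NO-free controls on a separate plate because NO travels between wells. An inexpensive Griess assay in cell-free medium confirms release, though it does not give the free NO concentration.

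Spermine NONOate, with a half-life near 40 minutes at 37 °C, is better if the short exposures need more NO, while DEA NONOate suits pulses lasting minutes. S-nitrosoglutathione also modifies thiols directly, and nitroprusside introduces cyanide and iron, so both would confound an oxidant sensitivity comparison.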